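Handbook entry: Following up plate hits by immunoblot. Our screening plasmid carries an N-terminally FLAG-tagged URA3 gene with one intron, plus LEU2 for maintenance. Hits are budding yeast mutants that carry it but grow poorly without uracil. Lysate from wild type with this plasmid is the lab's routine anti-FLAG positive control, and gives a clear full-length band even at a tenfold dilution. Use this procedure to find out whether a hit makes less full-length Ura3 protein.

Blot the hits with the screening plasmid they already carry. A separate, stronger reporter is needed when a construct makes enough enzyme for wild type to grow but too little to see on a membrane, leaving both lanes nearly empty. Our wild-type band survives tenfold dilution, so there is ample room to see a decrease and no cloning is required.

1. Pick three independent transformants of each hit and of wild type. Plasmid levels can vary, and one unusual colony should not decide the result.

2. Grow them to mid-log phase without leucine but with uracil. This maintains the plasmid without starving the mutants or selecting for cells that make more Ura3.

3. Harvest equal amounts of cells and prepare all extracts together. Differences in handling can otherwise look like differences in expression.

4. Load equal total protein, and include wild-type extract diluted twofold, fivefold and tenfold. The dilutions provide a scale for the reduction and confirm that detection worked normally that day.

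5. Stain the membrane for total protein, then probe for FLAG. Keep the low molecular weight region, because the N-terminal tag may also reveal a truncated product of intron-retaining RNA. That product can be too small or unstable to see, so its absence proves little.

6. Measure the full-length band in an unsaturated exposure. Divide it by the total protein signal in its lane, then by the corresponding wild-type value. Saturation would make the difference look smaller than it is.

7. Read the comparison directly. A reproducibly weaker band means less full-length protein, in agreement with the plates. Report a missing band as below the lowest visible dilution. If the band matches wild type, look for another cause of poor growth.

8. Check reduced hits by RT–PCR across the intron before calling them splicing mutants, since lower transcription or faster protein turnover can also weaken the band.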